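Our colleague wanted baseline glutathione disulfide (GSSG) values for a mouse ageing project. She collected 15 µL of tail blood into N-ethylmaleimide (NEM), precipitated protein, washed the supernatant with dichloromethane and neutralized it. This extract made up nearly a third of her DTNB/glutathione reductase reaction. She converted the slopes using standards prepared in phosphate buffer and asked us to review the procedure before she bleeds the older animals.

These slopes arise as the reductase repeatedly recycles glutathione to reduce DTNB, so they reflect enzyme activity as well as GSSG. NEM inhibits the enzyme and must be removed, but dichloromethane itself costs about half the rate, probably by dissolving in the aqueous layer. Her standards escaped this, so her values are likely about twofold low. Extracting the standards would correct the bias without restoring signal, and chloroform or ethyl acetate would cost more.

She should switch to octanol, which barely dissolves in water and preserves about 95% of the rate.

1. Immediately dilute 15–20 µL of blood tenfold in hypotonic buffer with 2–2.5 mM NEM. Wait only two minutes, since NEM slowly modifies GSSG.
2. Add trichloroacetic acid to 1.5–2% and centrifuge.
3. Shake 150 µL of supernatant with 750 µL of 1-octanol for two minutes. Spin for 30 seconds at 10,000 × g and discard the **upper** layer.
4. Extract three times in total. Each round leaves about a fifth of the NEM, and no evaporation is needed.
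5. Add the aqueous layer to 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base. Confirm the pH on a mock extract.
6. Add DTNB and NADPH to 0.15 mM each, start with reductase at 0.2 U/mL final and record A412 for two minutes. Keep everything at one temperature.
7. Subtract the blank slope, divide by the calibration slope from identically processed standards, and correct for dilution or normalize to hemoglobin.

Support for this comes from limited work with human blood and yeast enzyme, so she should verify precision and spike recovery in mouse blood, and linearity with each enzyme lot. The lowest standard should run at least three times as fast as the blank. If a processed standard runs much slower than GSSG in buffer, she should test acid alone, then acid plus solvent, then both with NEM.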